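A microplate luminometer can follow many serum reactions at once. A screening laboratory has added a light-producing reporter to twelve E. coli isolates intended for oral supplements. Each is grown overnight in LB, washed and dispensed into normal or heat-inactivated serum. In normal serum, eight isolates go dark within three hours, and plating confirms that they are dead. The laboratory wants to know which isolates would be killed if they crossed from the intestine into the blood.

Serum survival depends on how cells were grown beforehand, whichever instrument records it. An E. coli strain killed after LB can multiply in serum after glucose minimal medium, and limited mouse evidence suggests that gut cells resemble the minimal-medium cultures. Therefore, grow all twelve isolates in both LB and M9 with 0.4% glucose, wash them, and load them without any recovery in broth. Check the light readings against colony counts, and judge each isolate on its highest survival. Where possible, confirm with uncultured cells from the feces of mice carrying only that isolate.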